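When you nail down an uncertain part of a model, the parts that can still move take up the error. Researchers score a rat's satiety by dividing the wait after a meal by the meal's size. That sets baseline waiting and leftover food to zero, so small meals get credit for delay they never caused.

Or take extracting plants with pressurized carbon dioxide. Assume that every condition eventually gives the same yield, and a weak solvent seems merely slow. It can actually level off lower, perhaps because the plant holds material back. In each case, the assumption comes back disguised as a finding.

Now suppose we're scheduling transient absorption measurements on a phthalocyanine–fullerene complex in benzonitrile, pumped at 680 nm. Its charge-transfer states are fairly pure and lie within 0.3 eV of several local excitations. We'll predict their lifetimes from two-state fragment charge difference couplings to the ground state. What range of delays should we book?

What have we nailed down? The number of states. The neighbouring excitations are our leftover food, and the coupling is our satiety score. Their mixing probably adds a little spurious transition charge, which the formula multiplies by the energy gap. We could book picoseconds for a decay that takes many nanoseconds.

So the ground state's remoteness won't save you, and neither will purity. Recombination couplings can be overestimated 30- to 100-fold, making rates a thousand to ten thousand times too high, while separation couplings move about threefold at most. Not every group finds this, so check before booking. Diagonalize the charge-difference matrix for the ground and all low-lying excited states. Rediagonalize the Hamiltonian inside the neutral and charge-transfer blocks, add states until the couplings hold steady, and set your delays from those rates.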